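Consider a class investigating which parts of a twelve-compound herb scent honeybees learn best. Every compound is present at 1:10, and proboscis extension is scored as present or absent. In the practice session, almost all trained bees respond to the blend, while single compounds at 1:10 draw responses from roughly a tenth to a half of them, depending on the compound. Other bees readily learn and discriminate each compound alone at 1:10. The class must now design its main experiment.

A yes/no score conceals differences in learning when the test stimuli are strong enough for every component to elicit about as many responses as the blend. In that event, components should also be presented at a common dilution about tenfold below the weakest used in training. Here, however, even the most effective compound falls well short of the blend, and the compounds already differ. There is no ceiling to escape, and further dilution could push the weaker responses towards zero. The class should test at the training concentration.

First, prepare the blend and all twelve single compounds at 1:10, keeping the solvent and delivery system used in practice. Detection at this level has already been established.

Second, condition a minimum of 30 bees. Give three sucrose-paired presentations of the blend at ten-minute intervals, followed by a fourth the next morning.

Third, offer each bee the twelve compounds without reward, in a freshly randomised order. Repeated unrewarded trials weaken responding, so place a rewarded blend presentation between successive tests. Restrict feeding to between half a second and one second so that the bee stays hungry.

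Fourth, retain the animals that respond to the blend throughout, and record the number removed.

Fifth, use Cochran's Q to ask whether response rates differ among stimuli. If they do, compare each compound with the blend by McNemar's test, using a threshold of 0.05/12, or about 0.0042. List the proportion responding to every compound. A nonsignificant result does not show that a compound was learnt as well as the blend, and a claim that one compound outranks another needs its own paired comparison.

The compounds with the highest proportions can then be read as the best learnt, with close ranks treated as uncertain. That order belongs to this particular scent. It cannot be assumed for other mixtures or reliably inferred from how easily each compound is learnt alone.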